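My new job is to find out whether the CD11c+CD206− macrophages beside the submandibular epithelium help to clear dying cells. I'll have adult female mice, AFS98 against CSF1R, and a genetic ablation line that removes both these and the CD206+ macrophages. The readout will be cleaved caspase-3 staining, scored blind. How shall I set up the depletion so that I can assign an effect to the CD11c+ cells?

I'd be asking a tool aimed at a shared receptor to single out one cell type. That is possible, since populations that grow up dependent on the same signal needn't be equally dependent once established. But any selectivity then belongs to the particular treatment conditions, and may vanish under others.

Here, short blockade should markedly reduce the CD11c+ cells. If it also takes the CD206+ cells, my antibody and ablation groups become much the same experiment, and I could credit one subset with the other's work. Some labs see relative sparing of CD206+ cells and others see marked loss. Nobody has tested why.

So I must demonstrate sparing before relying on it. I'll pilot 0.25 mg intravenously daily for three days in a few mice, alongside isotype controls. I'll count each subset per gland, since percentages can rise even as numbers fall, and stain sections for IBA1 with CD163 to distinguish loss from poor extraction. Only if both methods confirm sparing will I compare blockade with ablation. A shared clearance defect would then implicate the CD11c+ cells, without excluding help from the CD206+ ones.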